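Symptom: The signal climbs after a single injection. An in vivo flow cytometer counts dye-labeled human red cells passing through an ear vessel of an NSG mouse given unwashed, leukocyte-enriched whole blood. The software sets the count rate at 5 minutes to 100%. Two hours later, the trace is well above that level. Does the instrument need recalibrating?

Probably not. Many human cells are already sequestered by 5 minutes, so the software's reference lies in a trough. With this product, expect readings above 100% over 2–4 hours, apparently as cells return. No dip appears because it preceded the reference.

The evidence is limited, so check by co-injecting washed mouse red cells carrying a different fluorescent label. A steady mouse signal beside a rising human signal argues against instrument drift. Report recovery as the circulating human-to-mouse-tracer ratio divided by that ratio in the injected mixture.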